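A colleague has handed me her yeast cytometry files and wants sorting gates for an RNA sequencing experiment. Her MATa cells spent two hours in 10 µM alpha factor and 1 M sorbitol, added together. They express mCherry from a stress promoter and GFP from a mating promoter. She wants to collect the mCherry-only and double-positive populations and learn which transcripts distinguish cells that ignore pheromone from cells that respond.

If I simply draw those gates, I may deliver a comparison of dead and living yeast, with RNA decay mistaken for regulation. Cells killed by this mixture stop producing GFP and can fluoresce in the mCherry channel. They could make up something like a third of her sample, enough to account for a whole population.

First I need to know whether the group she wants is alive. I will ask for a fresh run with 0.75 M KCl alongside the sorbitol, since the salt typically leaves over nine-tenths alive with pheromone. That has not been established across strains. I will check hers with 0.01% methylene blue, taking blue over total for several hundred cells, including untreated and single-treatment controls. The untagged parent, given the same mixtures, will tell me whether red events appear without mCherry.

For sorting, I will use KCl, gate first on a viability dye in a separate channel, and log the fraction rejected. I will also look at three hours, because apparent nonresponders may just be late. Sequencing is worthwhile only if a living mCherry-only group remains.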